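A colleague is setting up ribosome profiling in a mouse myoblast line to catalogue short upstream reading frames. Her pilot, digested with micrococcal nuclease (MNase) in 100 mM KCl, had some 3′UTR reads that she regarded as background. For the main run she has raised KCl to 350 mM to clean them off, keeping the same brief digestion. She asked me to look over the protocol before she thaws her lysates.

The new libraries would probably contain more of the reads she wants gone, and be poorly suited to assigning frames. Footprints in 3′UTRs withstand salt but succumb to digestion sooner than coding footprints. Salt is part of her digestion conditions, possibly because it slows MNase. A mild digest at 350 mM can leave a fifth or so of mRNA footprints in 3′UTRs.

I recommended staying at 100 mM and digesting harder, or preferably trying RNase I, since she needs frames. That enzyme gives roughly tenfold fewer 3′UTR reads than mild, high-salt MNase, though it favors short transcripts.

The evidence is limited, comes from human and fly cells, and other labs' results are mixed, so she should check it in myoblasts. She can split one lysate between the two salts and run an MNase dose series in each. For every tube, she should divide 3′UTR reads by all mRNA reads and judge digestion from sucrose gradients, footprint lengths and the 18S rRNA share. She should then choose a condition with few 3′UTR reads and intact ribosomes.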